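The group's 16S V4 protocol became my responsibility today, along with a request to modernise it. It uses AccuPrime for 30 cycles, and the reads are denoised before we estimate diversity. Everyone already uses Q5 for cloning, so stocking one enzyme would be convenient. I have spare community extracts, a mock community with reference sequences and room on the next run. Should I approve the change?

Q5 miscopies fewer bases, but denoising already removes roughly nine tenths of those errors. I care more about chimeras, made when incomplete products prime on related templates, because many escape filtering. Fidelity does not predict them, and this swap could multiply them severalfold. The evidence on particular brands is narrow, so I need my own measurement.

I will amplify the mock and several extracts with both enzymes at 20, 25 and 30 cycles. After building all two-parent chimeras from the references, I will flag mock reads at least three bases closer to a chimera than to any reference, and express them as a percentage of all mock reads. The remaining reads will give me base errors before and after denoising. I will also check how many flagged reads our caller finds.

I will approve Q5 only if its chimeras, denoised errors and yield justify it. Either way, I want the fewest cycles that give enough product, and any change will need a fresh quality baseline.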